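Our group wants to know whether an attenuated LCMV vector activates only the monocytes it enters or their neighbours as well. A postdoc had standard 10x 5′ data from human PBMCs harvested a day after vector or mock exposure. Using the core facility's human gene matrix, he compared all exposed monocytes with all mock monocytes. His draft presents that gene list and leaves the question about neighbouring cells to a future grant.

Most people would start with that pooled comparison, believing that an oligo-dT library cannot reveal a virus without poly(A) tails. However, these libraries do capture LCMV RNA, typically in around a third of monocytes at this time point and a multiplicity of one. Pooling blends the very groups he wants to distinguish.

He should recount all the raw reads against a human reference extended with NP, GP, L, Z and the transgene as annotated genes. Monocytes with any vector gene detected are positive, provided mocks are clean and the exposed samples' lymphocytes and empty droplets show little background. Appreciable background calls for a higher cutoff.

Within each donor, he can then compare exposed negative monocytes with mocks to estimate the bystander response. Comparing positive with exposed negative monocytes shows what additionally accompanies vector RNA. The draft should acknowledge that apparent bystanders may include undetected infections and that positive cells are not necessarily making virus. He can do all of this before applying for another grant.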